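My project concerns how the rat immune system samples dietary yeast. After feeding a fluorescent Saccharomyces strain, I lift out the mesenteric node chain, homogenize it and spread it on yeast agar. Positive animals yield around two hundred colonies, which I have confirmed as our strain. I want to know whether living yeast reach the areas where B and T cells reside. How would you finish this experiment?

The detail that stands out is that you homogenize the chain, which includes fat, connecting lymphatics and every capsule. Yeast held in those places could account for all your colonies. Evidence on the size of this effect is thin and comes from bacteria, so measure it for yeast directly.

Keep plating some rats, and fix and freeze intact chains from others at the same time after feeding. Cut 10 µm sections. Expected sightings equal the number of organisms multiplied by the fraction imaged, so viewing 1% of a chain with two hundred yeast reveals only about two. Plan on serial sections through the chain.

Stain with DAPI and rat B-cell and T-cell markers, and use rats fed nonfluorescent yeast to judge background. Most importantly, image each section out to its margins. Record every intact yeast under adjacent tissue, capsule or subcapsular sinus, B-cell area, or T-cell area, and calculate each rat's fraction in the lymphocyte areas. Yeast there, together with growth on agar, support live arrival at that time point.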